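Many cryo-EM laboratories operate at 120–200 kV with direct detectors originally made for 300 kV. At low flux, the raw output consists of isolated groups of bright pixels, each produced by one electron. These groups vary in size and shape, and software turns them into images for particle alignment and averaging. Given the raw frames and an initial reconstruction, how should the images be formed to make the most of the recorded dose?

Suppose an electron is recorded as a point with Gaussian position error σ along each axis. At spatial frequency k, its signal amplitude is multiplied by exp(−2π²σ²k²), but its shot noise is unchanged. We should therefore reduce the error where possible and reduce the weight where error remains.

For small events, the centroid already makes σ small. Large events include a faint, lopsided skirt of charge, apparently from backscattering, which moves the centroid much more than the maximum. At 120 kV, their brightest pixel is consequently the better point.

Next consider weight. Independent images combine best when weighted by signal amplitude over noise power. With signal-to-noise ratio SNR and noise power spectrum NPS, amplitude is sqrt(SNR × NPS). The relative weight for large events is therefore

w = sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)].

This falls with frequency. Spreading a count over its own footprint provides a similar fall automatically, adapted to each event. It works better than either point choice and needs little further weighting.

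In practice, first threshold the gain-corrected frames and label connected groups. Build half-maps by event size, holding counts, particles and alignments equal, and define large events from the size where Fourier shell correlation (FSC) collapses, provisionally five pixels. Then make the decisive change: **each large event of N pixels contributes 1/N per pixel, while each small event contributes one count at its sub-pixel centroid.** If only coordinates can be saved, flag the large events' maxima and apply w to their image's Fourier transform before adding it, estimating SNR as 2FSC/(1 − FSC) at equal counts.

Validate by plotting SNR relative to ordinary centroid counting, using every event and unchanged alignments. Afterwards, process afresh from motion correction, because cleaner images align more accurately.

The Gaussian model is an idealisation, and the cutoff and ranking are known for only one detector type, so retest both. Expect modest resolution gains that shrink as voltage rises.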